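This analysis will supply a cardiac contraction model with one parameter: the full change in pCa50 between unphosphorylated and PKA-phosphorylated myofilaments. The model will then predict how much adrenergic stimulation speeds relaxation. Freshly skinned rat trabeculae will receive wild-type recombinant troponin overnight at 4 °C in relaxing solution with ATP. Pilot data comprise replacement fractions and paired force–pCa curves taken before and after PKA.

Ordinarily the post-exchange curve would define zero phosphorylation, but troponin I may by then be nearly half saturated, probably through retained kinases working overnight. The fitted range would be too small, and the relaxation prediction would inherit that error. Pilot pairs will therefore not set the parameter.

Eligible trabeculae will be dephosphorylated after exchange, immediately before baseline recording. Following washout of ATP and then EGTA, they will receive lambda phosphatase (3,000 units/mL, 1 mM MnCl₂, one hour, room temperature) and three ten-minute washes in relaxing solution.

Because support for this treatment is limited, each batch will be checked by Phos-tag Western with species-matched standards. The band ratio (1P + 2 × 2P)/(0P + 1P + 2P) must be below 0.1 at baseline. Time-matched controls without PKA will reveal drift.

The parameter will be the mean within-trabecula difference, pCa50 after PKA minus pCa50 after phosphatase. It will enter the model as a whole-myofilament effect, since both enzymes also act on proteins besides troponin I.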